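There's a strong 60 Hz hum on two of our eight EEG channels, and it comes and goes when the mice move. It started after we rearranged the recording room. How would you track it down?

Most likely those two channels have a loose or high-impedance connection, which is picking up mains from something you moved. Swap their tethers with clean ones, then their amplifier inputs, to see what the hum follows.

- If it follows the tether or commutator, wiggle it with a dummy load attached (about 10 kΩ), and reseat or replace the faulty part.
- If it stays with the mouse, check the headmount pins, especially ground and reference.
- If it stays with the cage position, unplug nearby lights and power bricks one at a time while watching the spectrum, and move mains cables away from the tethers.

Run the rig from one outlet with a single grounding point. If hum persists, try grounded mesh around the cages, keeping the notch filter as a last resort.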